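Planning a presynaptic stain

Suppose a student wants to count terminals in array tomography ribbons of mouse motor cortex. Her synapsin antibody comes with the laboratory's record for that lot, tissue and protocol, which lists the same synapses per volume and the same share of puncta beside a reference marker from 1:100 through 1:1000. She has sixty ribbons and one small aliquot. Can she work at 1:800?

Confirm that the record covers synapses per volume at the intended dilution. Here it does. That matters because a steady share of synaptic puncta is insufficient on its own: with some validated glutamate receptor antibodies in mouse cortical arrays, the share survives heavy dilution while detections decline severalfold. This synapsin lot keeps both measures under the student's own conditions, and 1:800 lies within the documented range. Saving antibody therefore costs her almost no detections, and another titration is unnecessary. She should stain all sixty ribbons at 1:800.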